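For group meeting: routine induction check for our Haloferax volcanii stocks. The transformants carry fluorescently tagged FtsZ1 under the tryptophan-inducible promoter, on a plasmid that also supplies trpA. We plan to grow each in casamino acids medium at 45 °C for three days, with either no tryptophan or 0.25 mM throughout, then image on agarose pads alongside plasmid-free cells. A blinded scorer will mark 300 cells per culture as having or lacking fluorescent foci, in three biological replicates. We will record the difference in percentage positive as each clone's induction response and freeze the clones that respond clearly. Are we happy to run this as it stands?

Casamino acids contain essentially no tryptophan, so the medium is a suitable starting point, and plasmid-borne trpA should let transformants grow in both conditions. If the host is a trpA deletion, the plasmid-free cells will need supplementation, but they can still indicate autofluorescence. Blinding and 300 cells per replicate make scorer bias and counting error small concerns.

The harder matter is whether the cultures will still represent off and on when imaged. Cells given no tryptophan make their own, so some basal expression is possible even from this fairly tight promoter. Tagged FtsZ1 joins structures formed by the native protein, which concentrates a small amount into a visible focus. A yes or no score would count that cell the same as a brightly induced one.

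The supplemented culture can drift in the opposite direction. Tryptophan is a nutrient, and the promoter comes from the gene for tryptophanase, so adding inducer also switches on the enzyme that destroys it, assuming the native gene is intact. A single 0.25 mM addition is modest and may be largely consumed within three days. By then the cultures are also likely to be near or in stationary phase, when division slows and FtsZ1 localisation changes. Foci would then reflect leftover protein and growth state as much as promoter activity.

These effects could shrink the difference in percentage positive and cause good clones to be rejected. Their size is uncertain, but the risk is high enough that the check should not run as it stands. Split an exponentially growing culture and image both halves a few hours after giving one fresh tryptophan at about 1 to 2 mM. Then select clones on background-subtracted fluorescence per cell in place of the percentage with foci.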